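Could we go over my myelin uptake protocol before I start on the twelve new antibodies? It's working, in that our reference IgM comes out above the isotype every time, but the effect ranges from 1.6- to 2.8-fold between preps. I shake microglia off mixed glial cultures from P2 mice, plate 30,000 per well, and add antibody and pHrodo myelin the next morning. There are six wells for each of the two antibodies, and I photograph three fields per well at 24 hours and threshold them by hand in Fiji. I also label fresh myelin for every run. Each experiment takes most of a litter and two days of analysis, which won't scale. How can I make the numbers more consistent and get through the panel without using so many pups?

First check that your reference also beats myelin with vehicle alone. A control IgM can lower 24-hour uptake, making inactive antibodies look like hits. Yours may not, but if it reads below vehicle, try a second non-binding IgM.

For consistency, use one myelin batch and automate the analysis, since fresh labelling and hand thresholding both add avoidable variation.

1. Label enough myelin for the whole panel and freeze single-use aliquots at minus 80°C. Titrate it once with a time course, including reference, isotype and vehicle, and choose a dose and time below the plateau.

2. Add Hoechst at the end and capture about nine fields at preset positions with fixed exposure. Use a Fiji macro with one thresholding rule to report red intensity per cell, testing it on your old images first.

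3. Move to half-area 96-well plates at 15,000 cells, with three wells per antibody. Twelve antibodies plus reference, isotype, vehicle and cytochalasin D then need 720,000 cells. With an automated imager, 384-well plates at 6,000 cells cut that to about 290,000, fewer than you use now. Avoid edge wells.

4. Refeed the flasks and shake again about a week later, checking that the reference responds similarly.

5. Run the whole panel on three independent preps, expressing each effect relative to that plate's vehicle, isotype and reference, because some variation between preps is biological. A hit must beat vehicle to show increased uptake, and isotype to show specificity.

Save dose responses for the best three or four. If cells are still limiting, prescreen in BV-2s, provided your reference beats both controls in them, and confirm the hits in primary microglia.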